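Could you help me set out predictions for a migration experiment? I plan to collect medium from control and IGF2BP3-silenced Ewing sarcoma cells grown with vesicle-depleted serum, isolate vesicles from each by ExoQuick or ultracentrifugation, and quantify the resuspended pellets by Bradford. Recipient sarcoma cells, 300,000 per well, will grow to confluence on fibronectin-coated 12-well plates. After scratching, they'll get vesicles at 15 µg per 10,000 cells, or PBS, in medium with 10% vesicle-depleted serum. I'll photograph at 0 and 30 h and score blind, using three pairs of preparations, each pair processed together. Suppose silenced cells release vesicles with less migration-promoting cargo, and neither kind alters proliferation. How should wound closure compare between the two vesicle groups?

A scratch closes through cells moving into the gap and through cell division. With 10% serum over 30 hours, both will contribute, but you are supposing that neither vesicle type changes proliferation. Division therefore adds a similar amount to each group, and a difference between them reflects migration. Dosing by protein means that you are comparing equal amounts of isolated material, nominally 450 µg per well on the seeded cell count, so what should matter is the cargo it carries.

The point I would weigh is that Bradford measures all protein in the pellet, including serum protein that comes down with the vesicles, particularly with ExoQuick. The true vesicle dose will be lower than the nominal one. To erase or reverse the comparison, though, that background would have to leave almost no active material, or consistently dilute the control vesicles much more than the silenced ones. Your dose is generous, both donor lines grow in the same medium, and each pair is processed together, so the background should be largely shared. It may change the size of the effect between isolation methods, but it is unlikely to change its direction within a pair.

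Wounds given vesicles from IGF2BP3-silenced cells should therefore close less by 30 hours than wounds given control vesicles. Control vesicles should give the greatest closure, with the silenced-cell vesicles falling between them and PBS if some promoting activity remains, or close to PBS if most is lost. Less of a stimulatory cargo gives no reason to expect closure below the PBS level.

Express closure as the percentage of each wound's starting area that has been covered, average any replicate wells, and compare the two groups within each pair of preparations, treating the three pairs as your independent replicates.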